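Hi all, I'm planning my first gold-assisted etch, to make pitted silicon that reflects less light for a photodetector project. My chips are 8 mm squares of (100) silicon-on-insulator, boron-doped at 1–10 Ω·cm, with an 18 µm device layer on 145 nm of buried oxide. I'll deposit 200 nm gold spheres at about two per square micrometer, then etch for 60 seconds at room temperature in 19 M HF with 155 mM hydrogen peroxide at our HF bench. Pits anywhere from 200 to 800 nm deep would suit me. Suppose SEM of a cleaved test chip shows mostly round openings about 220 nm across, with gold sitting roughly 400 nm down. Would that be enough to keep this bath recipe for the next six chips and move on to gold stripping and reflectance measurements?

The first thing I'd wonder about is the buried oxide, since 19 M HF attacks it readily. But a gold sphere 400 nm down still has 17.6 µm of silicon beneath it, so the acid reaches the oxide only at the chip edges. Assuming a typical rate of around a micrometer per minute, that undercut is negligible on an 8 mm square. Nor does the insulating layer starve the reaction, because peroxide is reduced on the gold and silicon dissolves right beside it, with no current needed through the handle wafer.

Could the injected holes wander off and make porous silicon that you would mistake for an effect of the pits? That is mainly a concern with heavy doping or peroxide-rich baths. Your silicon is lightly doped and HF outnumbers peroxide about 120 to one, which favors dissolution at the gold contact. Openings of 220 nm from 200 nm spheres fit that picture, and their roundness argues against much clumping or sideways travel. Finding gold at the bottom ties the pits to the intended mechanism.

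As for repeatability, the rate would have to halve or double to take you out of your depth window. A few seconds of timing error won't do that, and such shallow pits consume very little reagent.

That leaves whether the surface will be dark enough. Two such openings per square micrometer cover only about 8% of it, so the reduction may be modest. However, coverage is set by the particle deposition, and only the reflectance measurement can tell you whether you need more.

So yes, that image would be enough, and I'm confident in the decision. Keep the bath recipe and the 60 seconds for the six chips, then strip the gold and measure reflectance.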